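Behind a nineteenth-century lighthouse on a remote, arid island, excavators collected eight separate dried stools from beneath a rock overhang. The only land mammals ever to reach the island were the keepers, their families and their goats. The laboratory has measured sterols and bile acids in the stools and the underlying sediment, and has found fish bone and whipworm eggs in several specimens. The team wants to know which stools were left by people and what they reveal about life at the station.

Start by listing the possible producers, because a chemical profile identifies a source only if it separates the candidates. Where dogs lived alongside people, human-looking lipids can occur in specimens rich in dog DNA, and the host needs a genetic check. No dog ever reached this island. The candidates are people and goats, and the ordinary lipid method follows from how their faeces form.

1. Gut bacteria convert cholesterol to coprostanol, and the plant sterol sitosterol to 5β-stigmastanol. Faeces therefore concentrate these products. Confirm that each specimen contains clearly more than the sediment beneath it.

2. A person excretes plenty of cholesterol-derived material, whereas a browsing goat passes mainly plant-derived sterols and stanols. Calculate coprostanol/(coprostanol + 5β-stigmastanol). Expect a high value for people and a low one for goats, and compare with reference faeces analysed in the same way.

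3. Diet can shift that fraction, so use bile acids as a second line of evidence. They originate in the producer's liver and are modified in its gut. Human faeces contain substantial lithocholic acid alongside deoxycholic acid, while ruminant dung is strongly dominated by deoxycholic acid. Check that this pattern agrees with the stanols.

4. Assign specimens with both human patterns to the lighthouse households. Leave any with degraded or ambiguous profiles unassigned.

5. Food fragments and eggs travelled through the same gut as the lipids, so they belong to the same producer. Identify the food remains, count eggs in a weighed subsample under the microscope, and report eggs per gram. Give results per stool, since one person may have left several.

At a mainland village, fish bone might suggest a scavenging dog. Here, in a stool with human lipids, it can be read as part of someone's meal. The team can go on to describe diet and parasites without sequencing host DNA.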